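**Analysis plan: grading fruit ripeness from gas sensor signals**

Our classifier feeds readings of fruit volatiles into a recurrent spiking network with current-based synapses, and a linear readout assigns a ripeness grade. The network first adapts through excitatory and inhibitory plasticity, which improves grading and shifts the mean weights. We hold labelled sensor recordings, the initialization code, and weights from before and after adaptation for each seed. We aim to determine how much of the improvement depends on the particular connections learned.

**Primary comparison.** We will compare each trained network with a never-trained random network set to its final excitation/inhibition balance. Stronger inhibition can by itself produce activity that decodes well. Shuffling alone could exaggerate the role of connectivity, because it can deprive heavily driven neurons of the inhibition that kept them stable.

**Balance.** For initial and trained networks, we will calculate g as mean inhibitory charge per spike divided by mean excitatory charge per spike, including the weights.

**Control construction.** Weights will come from the initialization distribution, as resampling adapted weights would reproduce the problem with shuffling. We will multiply inhibition by g_trained/g_initial, leave sensor inputs untouched, and disable plasticity. Where excitation has shifted substantially, we will instead match each connection type's mean.

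**Activity checks.** During sensor input, we will compare firing rates, interspike interval variation, pairwise correlations, and variance captured by the leading principal components. Rates below 20 Hz, coefficients of variation of 0.8–1.5 and mean correlations below 0.05 will serve as rough markers of asynchronous irregular activity. Should the control and trained regimes differ, we will sweep g and choose it from activity alone.

**Secondary comparison.** We will shuffle trained weights within connection types and record the same statistics. Accuracy below the initial level will be flagged as possible damage.

**Estimation.** All four networks will be frozen, given separately trained readouts, and scored on held-out fruit. The outcome will be F = (trained − matched)/(trained − initial), with intervals across seeds.

**Decision rule.** An F close to zero will indicate that a suitable regime suffices, however badly the shuffled network performs. A reliably positive F under comparable dynamics will support a contribution from learned connections.

**Scope.** Evidence that balance can recover most of a gain is narrow and may not extend to sensor data. We will repeat the analysis with finer ripeness grades to check for ceiling effects.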